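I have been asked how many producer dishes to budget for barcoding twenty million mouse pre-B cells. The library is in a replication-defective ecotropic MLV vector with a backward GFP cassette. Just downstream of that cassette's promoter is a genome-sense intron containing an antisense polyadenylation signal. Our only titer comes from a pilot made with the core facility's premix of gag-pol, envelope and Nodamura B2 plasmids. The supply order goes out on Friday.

Scaling from that pilot could make me overorder. The intron already prevents double-stranded RNA, leaving B2 nothing to rescue, and B2 itself can depress yield. I will plan on a B2-free mix. Since the evidence is slim, I will first run three pairs against the premix, with empty plasmid replacing B2, and titer below 20% positive. My dish count will be the required transducing units divided by the product of the new titer and harvest volume per dish. Persistently poor yields would send me looking for competing backbone splice sites.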